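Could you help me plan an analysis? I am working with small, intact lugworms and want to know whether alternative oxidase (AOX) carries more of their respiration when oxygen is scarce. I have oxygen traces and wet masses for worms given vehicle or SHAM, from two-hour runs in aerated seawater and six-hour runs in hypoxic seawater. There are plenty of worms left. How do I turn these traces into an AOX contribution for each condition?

You will need those spare worms, because vehicle minus SHAM cannot be trusted here. Given alone, SHAM or cyanide may push a resting animal's consumption to twice its control rate or more, yet lower it during hypoxia. Your comparison could therefore suggest that AOX switches on when the drug's other effects have merely changed.

1. At both oxygen levels, assign about ten worms each to vehicle, SHAM, cyanide (KCN) and the combination. Match solvent and pH, and include worm-free blanks for each treatment.
2. Choose by pilot the lowest SHAM dose that maximally suppresses cyanide-resistant respiration. Findings differ between labs, so also check whether each drug alone stimulates your worms.
3. Make all runs equally long, since duration is currently confounded with hypoxia.
4. Fit a drug-by-oxygen interaction, allowing for mass and run date.
5. Make rate(KCN) − rate(KCN + SHAM) your main result, alongside the residual rate with both drugs and the signed single-drug changes.

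You will then be comparing apparent AOX capacity, subject to SHAM's specificity. The share carried in untreated worms requires oxygen isotope discrimination.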